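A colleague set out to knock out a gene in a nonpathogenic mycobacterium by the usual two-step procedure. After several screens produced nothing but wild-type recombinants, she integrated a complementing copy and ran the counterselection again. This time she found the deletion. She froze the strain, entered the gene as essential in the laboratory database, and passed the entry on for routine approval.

The entry goes beyond the evidence. Her procedure detects mutants only if they form, withstand competition and survive counterselection, and complementation might assist any of these. The null could still grow almost normally. For now, the database should give her counts and say that deletion was achieved only in a merodiploid.

Her frozen strain offers the missing test, which is to trade the complementing construct for an empty one. She should verify that no other intact copy exists, then transform with matched amounts of empty and gene-bearing vectors that use the same integration site and a new marker. Plates should select only that marker, under the relevant growth conditions, with generous incubation. Candidate nulls must lose the original resistance and prove gene-free by PCR and Southern blot.

Roughly equal verified swaps per microgram would overturn her entry and deliver the knockout she originally wanted. Success with the gene-bearing vector alone would justify approval. Exceptional nulls warrant sequencing for suppressors, while two failed transformations leave the question open for regulated depletion.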